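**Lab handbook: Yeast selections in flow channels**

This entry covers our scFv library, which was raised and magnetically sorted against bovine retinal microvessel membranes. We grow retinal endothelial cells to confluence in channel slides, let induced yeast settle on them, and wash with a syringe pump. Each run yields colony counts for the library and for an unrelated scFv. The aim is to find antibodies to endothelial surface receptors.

Microvessel membranes can carry extracellular matrix, which cells also deposit in channels, so matrix binders may dominate the retained yeast.

1. Grow the same cells in spare channels and decellularize without enzymes, because a collagen coating lacks most matrix antigens.
2. From round one onward, incubate yeast there and move only unbound yeast onto live cells, so fewer matrix binders get amplified.
3. Record output over input for both channels, because the unrelated scFv cannot show what the library sticks to.
4. Continue until cell recovery far exceeds both matrix and control recovery, which indicates surface binding.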